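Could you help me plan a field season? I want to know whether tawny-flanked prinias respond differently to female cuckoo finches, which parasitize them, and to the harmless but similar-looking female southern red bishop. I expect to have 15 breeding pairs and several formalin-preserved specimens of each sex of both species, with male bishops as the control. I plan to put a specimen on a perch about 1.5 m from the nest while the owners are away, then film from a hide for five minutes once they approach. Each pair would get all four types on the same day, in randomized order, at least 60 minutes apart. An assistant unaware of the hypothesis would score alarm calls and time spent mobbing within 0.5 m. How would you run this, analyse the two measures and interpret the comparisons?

Your numbers begin with what the prinia sees, so start with the specimens. Formalin could alter plumage, but it would have to erase the identifying cues to change your answer. These females' browns are largely melanin-based and fairly stable, while the males' yellow and red deserve a closer look. Use dry, aired, similarly posed specimens, rotate them among pairs, and choose male bishops in breeding plumage, since otherwise they resemble females.

Recognition then becomes behaviour, and some agitation could spill into the next trial. To erase a contrast, it would have to keep birds near their maximum response an hour after a five-minute exposure, which is unlikely. Randomization prevents milder carryover from systematically favouring one type. Balance the orders as far as possible and confirm that normal activity has resumed.

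Finally, behaviour becomes a score. A bird scolding from a metre away drops out of the mobbing measure, but its calls still count, so little is lost. Mark the 0.5 m boundary, start the clock at a fixed approach distance, and record latency and failures to approach separately.

I would run it as planned. Analyse calls with a negative binomial mixed model, and mobbing as a proportion of 300 seconds with a beta mixed model, allowing for zeros if needed. Include specimen type and order as fixed effects, with pair and, if estimable, specimen as random effects. Make the two females your primary contrast, then compare each with the males. A stronger response to female cuckoo finches indicates discrimination. Similarly strong responses to both females, above those to males, suggest generalized defence consistent with mimicry, provided the confidence interval excludes a substantial difference between females. A weak response to male cuckoo finches would also indicate that prinias react to the female's appearance rather than to the species as a whole.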